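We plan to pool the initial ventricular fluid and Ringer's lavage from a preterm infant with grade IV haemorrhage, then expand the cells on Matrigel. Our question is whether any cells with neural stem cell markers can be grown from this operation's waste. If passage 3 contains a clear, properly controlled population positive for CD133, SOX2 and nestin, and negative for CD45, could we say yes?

Best answer: You are mixing original fluid with washings, which can lower the share of a cell type that mostly leaves in the first portion. Lavage does give less than half the CD133-positive fraction of the initial draw, probably because shed cells collect in the standing fluid. That is why people seeking rich cultures grow the pre-irrigation syringe alone.

To mislead you, though, this would need your conclusion to depend on a proportion, and you are asking only about presence. Pooling may well make these cells scarcer, but it cannot create them, and both fluids belong to the waste you are asking about. So pool as planned, stain at passage 3, and report that result as a yes.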